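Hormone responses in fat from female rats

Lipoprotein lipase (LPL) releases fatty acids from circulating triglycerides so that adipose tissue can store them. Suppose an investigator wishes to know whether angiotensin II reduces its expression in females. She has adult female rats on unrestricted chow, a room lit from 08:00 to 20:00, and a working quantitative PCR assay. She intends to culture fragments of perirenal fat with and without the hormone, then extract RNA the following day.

Her most consequential decision is the hour of dissection. It is tempting to begin early and assume that a night in medium resets the tissue, but an explant's response can depend on the state in which it left the animal. In well-fed males, the hormone suppresses LPL in perirenal fat obtained midway through or at the end of the light period. Fat obtained at its start, or halfway through the night, shows no detectable suppression. The likely link is phospholipase C β4, a signaling enzyme whose abundance varies over the day and falls with fasting.

This pattern rests on little evidence, and neither an exact optimum nor clock control is established. For females, it offers only a starting point. She should therefore begin with a pilot, collecting at 14:00, six hours after lights-on, and at 08:00 for comparison. Mid-morning is a poor compromise because its responsiveness is unknown even in males.

Food and water stay with the animals until euthanasia, even in holding cages. Each session begins at its appointed hour, with further animals following closely and every time written down. She dissects quickly, freezes a fragment, and shares the remainder between vehicle and treatment. Inguinal fat is kept apart because its LPL can move in the opposite direction. Preincubation must be identical throughout, since the donor's influence lasts for an unknown period. A useful reference exposure is 1 µM for 12-24 hours, though it greatly exceeds physiological levels.

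For each animal, ΔΔCt = (LPL Ct − reference Ct) in treated tissue − (LPL Ct − reference Ct) in vehicle tissue, and relative expression is 2^(−ΔΔCt). She compares ΔΔCt between the two hours and chooses her final group size from its standard deviation.

A flat result does not yet show that females are insensitive. She should first verify timing and feeding, assay the enzyme in the frozen fragments, and consider other hours. Phorbol myristate acetate at 10-100 nM acts beyond the enzyme and tests whether the remaining pathway functions.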